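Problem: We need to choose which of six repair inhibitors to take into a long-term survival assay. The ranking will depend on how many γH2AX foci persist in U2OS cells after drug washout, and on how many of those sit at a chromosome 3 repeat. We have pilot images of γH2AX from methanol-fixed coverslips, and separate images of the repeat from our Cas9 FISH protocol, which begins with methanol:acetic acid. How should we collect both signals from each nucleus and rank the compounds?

**Cause for concern.** Simply adding antibodies to the end of your FISH protocol would undermine the ranking. Methanol:acetic acid extracts histones, so you could lose most γH2AX foci after heavy damage and nearly all after mild damage. An effective inhibitor could look inactive. Faint surviving 53BP1 foci would not show that the preparation was sound.

**Remedy.** Finish the entire immunostain before the cells meet acid. Completed staining survives with about the same number of foci.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, and wash in PBS.
2. Block in 1% BSA, and apply the primary antibody overnight at 4°C.
3. Apply an Alexa Fluor 488 or 555 secondary for one hour at room temperature.
4. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, and wash three times in PBS.
5. Carry out Cas9 nickase binding, helicase unwinding and probe hybridization at 37°C.

Leave out formaldehyde. The stain does not need it, and crosslinking probably obstructs Cas9.

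**Verification.** The evidence is limited and results differ between labs, so test each antibody first. Treat cells with 0, 1, 10 and 100 μM etoposide for two hours, and compare methanol alone, acid before staining and acid after staining. The last should match the methanol-only dose response, particularly at low doses. H2B should follow the DNA stain, whereas diffuse peripheral signal suggests extraction. Count again after the full FISH procedure.

**Ranking.** Begin with about 50 cells per compound per replicate, and adjust for the variance you see. Contrast may drop to a third of its former value, and measured colocalization may also fall, so set thresholds on fully processed cells. Rank the inhibitors by residual total and repeat-associated foci relative to a vehicle control processed identically. Keep the pilot images out of that comparison.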